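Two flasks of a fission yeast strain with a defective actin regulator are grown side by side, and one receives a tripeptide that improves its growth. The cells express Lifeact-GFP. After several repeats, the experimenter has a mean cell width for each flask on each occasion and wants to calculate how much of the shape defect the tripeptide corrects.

Let untreated, untagged width be W. Suppose Lifeact removes L, the tripeptide removes S, and their corrections overlap by M. Tagged cells measure W − L untreated and W − L − S + M treated. Their difference is S − M, which can vanish despite real rescue.

Untagged cells give S directly. Measure all four conditions with calcofluor, alongside wild type, and estimate M as untagged minus tagged rescue, with a confidence interval across replicates. M may be zero.

Breakdown can also shrink S, so repeat without the degrading enzyme. Larger S suggests the intact tripeptide acts.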